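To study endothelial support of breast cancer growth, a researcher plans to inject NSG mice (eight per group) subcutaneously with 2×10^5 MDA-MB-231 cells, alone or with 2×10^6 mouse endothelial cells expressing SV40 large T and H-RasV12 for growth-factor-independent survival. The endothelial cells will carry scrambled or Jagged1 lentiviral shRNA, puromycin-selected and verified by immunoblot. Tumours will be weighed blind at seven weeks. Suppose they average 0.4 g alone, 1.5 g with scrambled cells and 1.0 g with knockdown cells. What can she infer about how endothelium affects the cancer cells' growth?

Large T disables p53 and Rb, and H-RasV12 drives proliferation. Together they transform mouse endothelial cells, so two million of them should form vascular tumours in NSG mice well within seven weeks. Tumour weight includes that tissue and its trapped blood.

She therefore cannot infer that endothelium promoted cancer cell growth. The extra 1.1 g could be entirely endothelial tumour, and the 0.5 g reduction could reflect Jagged1 knockdown slowing that tumour. She should inject each endothelial line alone and measure the breast cancer cells specifically, using a luciferase label or human-specific quantification. Better still, she should use non-transformed endothelial cells.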